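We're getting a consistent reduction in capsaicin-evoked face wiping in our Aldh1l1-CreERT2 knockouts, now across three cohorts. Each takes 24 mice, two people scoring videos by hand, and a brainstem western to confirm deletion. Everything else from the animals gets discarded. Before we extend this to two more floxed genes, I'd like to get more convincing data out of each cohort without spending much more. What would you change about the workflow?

I'd stop discarding the trigeminal ganglia. Aldh1l1-CreERT2 can recombine in satellite glia, which surround the neurons that detect capsaicin, so your phenotype could be partly peripheral. It can also reach Schwann cells in tongue nerves, so check the nerves at your injection site too, where its activity is less certain. A brainstem western can't distinguish those explanations, and the next two genes will inherit the same ambiguity. Both ganglia take only a few minutes to collect once the brain is out.

Split each genotype between fresh and fixed tissue. From half, freeze brainstem, ganglia, facial skin with its nerves, and liver, where this driver is also active. A PCR for the recombined allele, with Cre-negative controls, cheaply shows where deletion occurs. Perfuse the rest with 4% PFA about 90 minutes after capsaicin. Stain for your protein with glutamine synthetase in ganglia and with S100 in skin nerves, and count Fos in the trigeminal nucleus caudalis, comparing injected and uninjected sides. That gives you cellular localization and a second readout of nociception, although reduced Fos alone won't place the defect centrally.

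Hand scoring is where you can recover the time. Use your scored videos to train DeepLabCut with SimBA, both free, and validate on a held-out cohort. Then have one blinded person check 10 to 20%. If the footage tracks poorly, use one blinded scorer in BORIS and double-score a fifth. Extract latency, wipes per minute and locomotion too, and record a baseline and a vehicle session a few days beforehand to check that the knockouts aren't simply less active.

Keep tamoxifen-treated Cre-negative littermates as controls, balance sexes, and run one Cre-positive group without floxed alleles if you haven't, since it serves all three genes. Use the existing cohorts to set sample size, with cohort as a blocking factor, allowing for smaller effects from the new genes.

I'd check the ganglia and facial nerve branches of the trigeminal before expanding, using any spare induced mice. If neither shows deletion, your central interpretation is much stronger. If either does, the experiment worth paying for is local brainstem deletion with an AAV carrying GFAP-driven Cre.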